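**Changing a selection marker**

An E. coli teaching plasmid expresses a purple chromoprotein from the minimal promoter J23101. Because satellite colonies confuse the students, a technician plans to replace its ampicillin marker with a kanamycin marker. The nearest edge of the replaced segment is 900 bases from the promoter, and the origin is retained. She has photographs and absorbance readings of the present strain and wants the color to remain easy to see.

Rebuilding a plasmid threatens a minimal promoter when it alters the sequence immediately upstream of the -35 box. RNA polymerase binds there too, and four changed bases can raise or lower output about tenfold. In this design the nearest edit is 900 bases away, so the promoter keeps its junction and needs no spacer screen.

A routine marker exchange is appropriate. Assemble the replacement, select on kanamycin, and confirm the sequence. Then grow the old and new strains side by side and check the color before preparing plates for the class.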